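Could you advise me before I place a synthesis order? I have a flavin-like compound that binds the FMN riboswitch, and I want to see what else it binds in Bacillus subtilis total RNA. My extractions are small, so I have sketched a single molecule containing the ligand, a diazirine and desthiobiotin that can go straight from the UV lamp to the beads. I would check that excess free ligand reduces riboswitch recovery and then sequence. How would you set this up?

Replace the desthiobiotin in your sketch with a compact terminal alkyne. During UV exposure, the tag or its spacer seems to become fixed to bystander RNAs, which can drown out your riboswitch in the reads. Your free-ligand check could pass regardless. Order a second diazirine-alkyne molecule without the flavin portion as your sequencing baseline. Incubate each with 5–10 µg of refolded RNA for 30 minutes, irradiate at 365 nm for 15 minutes, precipitate, and then click on desthiobiotin azide. Expect to sacrifice around half your sample, which is worthwhile even with small extractions.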